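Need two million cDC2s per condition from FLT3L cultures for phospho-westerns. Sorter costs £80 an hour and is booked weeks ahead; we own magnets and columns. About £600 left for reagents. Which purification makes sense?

I'd use your magnets for negative selection, which is quick and avoids sorting stress that can disturb phosphorylation. In mouse cultures, also remove CD115+ CX3CR1+ precursors, which can be half the apparent cDC2s and would contribute to your blots.

- Harvest on day 8 or 9, allowing roughly 20 million cells per condition until you know your yield.
- Fc-block, then add biotinylated anti-CD115 and anti-CX3CR1 for precursors, anti-B220 for pDCs and anti-XCR1 for cDC1s. Keep cells cold, as CD115 is labile. Titrated anti-CD24 catches immature cDC1s but can cost some cDC2s.
- Deplete with anti-biotin beads on LD columns, aiming by flow for around 85 to 90% CD11c+ MHCII-high SIRPα+ CD115− CX3CR1− cells. Include fluorescent streptavidin to reveal antibody-coated escapees.

Antibodies and beads may just fit £600, but get a quote. If these precursors persist, repeat the depletion, since CD11c selection would keep them. Sorting is better for one final confirmation, so book a slot now.

Rest the cells for one to two hours at 37°C before stimulating, then lyse with phosphatase inhibitors. Try 500,000 per lane, as you may need fewer than planned.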